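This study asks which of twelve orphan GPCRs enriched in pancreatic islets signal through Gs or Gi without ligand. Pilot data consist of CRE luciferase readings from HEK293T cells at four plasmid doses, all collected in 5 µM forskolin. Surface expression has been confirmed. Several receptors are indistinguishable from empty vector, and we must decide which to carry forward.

No receptor will be dropped on pilot data, because simultaneous Gs and Gi activity can cancel at every dose despite ample reporter range.

**Primary analysis.** After calibrating forskolin in each line, we will repeat the titrations at zero, submaximal and high levels, nominally 0, 5 and 50 µM. Low backgrounds favor Gs detection and high backgrounds favor Gi. The endpoint is receptor luminescence divided by vector luminescence, matched for line, total DNA and treatment. Levels will never be pooled. Reversal is thinly documented and will count only as suggestive.

**Pathway assignment.** An upward shift with pertussis toxin at submaximal forskolin will support Gi/o (Gz is insensitive), and a dose-dependent rise above vector will support Gs. In Gαs/olf knockout versus parental cells, lost stimulation will support Gs and new suppression Gi. Receptor-uncoupled, C-terminally truncated Gαs will restore the forskolin window if needed. Known constitutive receptors will validate both interventions, and dissociation BRET will confirm assignments.

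**Reporting.** "No detectable constitutive Gs or Gi activity" requires flat results throughout with working controls. Conclusions will not extend to native islets.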